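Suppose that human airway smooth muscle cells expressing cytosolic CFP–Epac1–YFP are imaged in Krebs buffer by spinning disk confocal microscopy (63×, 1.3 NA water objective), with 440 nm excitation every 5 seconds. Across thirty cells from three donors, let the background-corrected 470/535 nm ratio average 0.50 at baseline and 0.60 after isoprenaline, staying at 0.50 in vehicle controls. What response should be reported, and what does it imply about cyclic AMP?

When cyclic AMP binds Epac1, the sensor opens and moves CFP away from YFP. Energy transfer falls, so CFP emission at 470 nm rises while YFP emission at 535 nm drops. A higher 470/535 ratio therefore means more cyclic AMP.

Could the thin confocal slice supply too few photons for a reliable ratio? That would require signals close to background, whereas a cytosolic fluorescent sensor viewed through a 1.3 NA objective normally gives ample light. Photon noise also shrinks on averaging over many pixels and thirty cells, and it would not selectively raise the ratio after drug addition. Vehicle controls imaged in the same way stay at 0.50, so the optical sectioning does not undermine this result.

The change is 0.60 − 0.50 = 0.10, and dividing by baseline gives 0.10/0.50 = 0.20. Report a 20% increase in the CFP/YFP emission ratio, with no change in vehicle. This indicates that isoprenaline raised cytosolic cyclic AMP, as expected from β-adrenoceptor activation of Gs and adenylyl cyclase.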